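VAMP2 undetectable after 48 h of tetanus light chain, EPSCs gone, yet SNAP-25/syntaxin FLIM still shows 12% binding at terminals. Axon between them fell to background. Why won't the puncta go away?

Most likely they are syntaxin/SNAP-25 complexes that don't need VAMP2. Blocking fusion clears the post-fusion cis complexes, which is why your axon fell to background. The two labelled proteins still associate at terminals, probably as binary complexes promoted by the active zone, though tethering may contribute. More toxin is unlikely to help, and this condition isn't a zero.

Start with your untreated cells. Terminal minus adjacent axon, at matched acceptor expression, should roughly match your 12%.

If the residual is much larger, three other things could contribute:

1. Crowding can give FRET without binding. Real binding also rises with acceptor brightness, so reduce expression and compare with syntaxin/syntaxin or a non-binding membrane acceptor at matched density.
2. Some ternary complexes may remain, since assembled VAMP2 resists cleavage and can be hidden from antibodies, while VAMP7 is toxin-insensitive. Blot boiled and unboiled lysates to look for SDS-resistant complexes, which the binary pair doesn't form.
3. Autofluorescence or a poor fit can mimic a short lifetime. Run donor-only terminals through the same analysis. If they also read near 12%, fix the background or model.

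To confirm association, try a SNAP-25 mutant with disrupted syntaxin binding but intact membrane targeting. If that removes the signal, report it as toxin-resistant binding, without implying release readiness. Moving a fluorophore onto VAMP2's N-terminus makes tetanus toxin a more useful control, but still reports only pairwise proximity. C-terminally tagged syntaxin and VAMP2 specifically report cis complexes.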